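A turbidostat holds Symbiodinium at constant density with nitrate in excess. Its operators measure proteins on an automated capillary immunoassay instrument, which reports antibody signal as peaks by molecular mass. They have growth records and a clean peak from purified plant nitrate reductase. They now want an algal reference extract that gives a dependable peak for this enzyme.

Most people would sample the vessel directly. However, peak area follows enzyme abundance, whereas growth requires only sufficient nitrate reduction. A tiny pool might suffice, although that explanation is untested. A flat trace is therefore compatible with working instruments and assimilating cells. Abundance surges when starvation ends, a transition the turbidostat prevents. It follows that you must create one. Withdraw cells, keep them nitrogen-free for four days, add 500 μM nitrate in the light without ammonium, and extract at three and six hours. Compare with the starved baseline to choose your reference.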